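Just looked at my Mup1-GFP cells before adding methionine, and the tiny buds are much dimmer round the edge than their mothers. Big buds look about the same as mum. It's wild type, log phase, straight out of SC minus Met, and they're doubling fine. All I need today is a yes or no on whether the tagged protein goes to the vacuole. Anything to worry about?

No, that's normal, so go ahead and add the methionine. Tiny buds are built mostly from newly delivered membrane, and the mother's existing Mup1 diffuses too slowly to fill them. The new Mup1-GFP also needs time to become fluorescent, so buds catch up as they grow, just as you're seeing.

For today's yes or no:

- Image the untreated cells first, and keep some without methionine as your control.
- Add methionine to 20 µg/ml and keep shaking at 30°C.
- Look at 30 and 60 minutes with the same exposure, using a fresh slide each time. Expect puncta within about 15 to 30 minutes and mostly vacuolar signal by an hour. Give it 90 minutes if it looks partial.
- Score mothers and large buds, ignoring the tiny ones. Around 50 to 100 cells is plenty.

It's a yes if the rim fades and GFP fills the vacuole lumen while the control keeps its rim. GFP resists vacuolar proteases, so it stays visible after Mup1 itself is degraded. You can usually recognize the vacuole in DIC or phase, but if you're unsure, stain with 100 µM CMAC for 15 to 30 minutes.

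Mount the cells in their own medium and image promptly, since sitting in water or under a coverslip can trigger some internalization even in your control.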